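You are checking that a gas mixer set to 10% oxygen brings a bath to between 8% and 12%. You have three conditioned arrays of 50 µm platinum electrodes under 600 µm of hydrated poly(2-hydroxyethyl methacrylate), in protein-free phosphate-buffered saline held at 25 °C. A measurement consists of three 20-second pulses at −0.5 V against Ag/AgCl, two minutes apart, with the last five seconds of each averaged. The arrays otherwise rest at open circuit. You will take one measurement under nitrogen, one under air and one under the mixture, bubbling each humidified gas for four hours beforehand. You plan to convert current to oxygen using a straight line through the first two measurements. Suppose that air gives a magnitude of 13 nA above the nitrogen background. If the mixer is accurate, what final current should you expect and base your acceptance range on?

Air contains 20.9% oxygen, so a proportional response would put the mixture at 13 multiplied by 10/20.9, or about 6.2 nA above background. Humidification dilutes all the gases by the same fraction, and temperature and salinity are constant, so neither vapour pressure nor solubility changes that ratio. What I have to judge is whether the electrodes respond in the same way on all three occasions.

The hydrogel delays equilibration. Taking a cautious oxygen diffusion coefficient of one millionth of a square centimetre per second, the thickness squared divided by that coefficient is an hour, and the slowest relaxation time is about 25 minutes. Four hours of bubbling should leave a negligible trace of the previous gas.

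A 20-second pulse may not reach steady state, and two minutes may not fully replace the oxygen it consumes. Does that bend the calibration? Diffusion is linear in concentration, so identical pulse sequences produce the same fractional depletion at every oxygen level, and the factor cancels. Resting at open circuit means there is no sustained consumption between measurements, so each sequence starts from an equilibrated gel. Charging current should have largely decayed before the last five seconds, and the nitrogen reading removes any reproducible background.

That leaves a change in the platinum surface over the hours between readings, which a two-point line cannot reveal. The arrays are conditioned, however, there is no protein to foul them, and each measurement follows the same long rest. Even a 5% change in sensitivity would move a true 10% reading by only half a percentage point, against a tolerance of two. I see no reason to lengthen the procedure for that.

I would go ahead as planned and expect a magnitude of about 6.2 nA above the nitrogen background, accepting roughly 5.0 to 7.5 nA above it for 8% to 12% oxygen, scaled to each array's own air response. I am confident in that expectation, although a reading right at either limit would not be decisive.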